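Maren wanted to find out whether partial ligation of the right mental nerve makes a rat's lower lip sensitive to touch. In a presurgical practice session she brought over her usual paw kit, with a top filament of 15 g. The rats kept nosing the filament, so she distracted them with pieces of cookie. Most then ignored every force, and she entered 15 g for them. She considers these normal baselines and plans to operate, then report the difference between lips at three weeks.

Maren should redo the baselines before operating. Food was a good idea, but an eating rat usually withdraws at around 16–32 g. Her entries mark the end of her kit, and could conceal a substantial later fall.

She should first allow about 12 days for the rats to learn to rear and feed steadily from her fingers, withdrawing the cookie whenever they grab. Her series should be 1.6, 2, 4, 8, 15, 26, 33 and 40 g. Under constant, approved overnight fasting, she starts at 8 g, descends after flinches and ascends otherwise. Six responses around threshold give 10^(X + 0.20k) grams, with X the final log10 force and k from Dixon's table.

Her analysis also needs changing. The intact lip's threshold can climb after nerve surgery, imitating hypersensitivity on the operated side. She needs three baselines per lip and a sham group, and should judge each lip against both. That climb is known from just one laboratory's constriction work, so her own plots must show whether it follows ligation. She may find no mechanical hypersensitivity at all.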